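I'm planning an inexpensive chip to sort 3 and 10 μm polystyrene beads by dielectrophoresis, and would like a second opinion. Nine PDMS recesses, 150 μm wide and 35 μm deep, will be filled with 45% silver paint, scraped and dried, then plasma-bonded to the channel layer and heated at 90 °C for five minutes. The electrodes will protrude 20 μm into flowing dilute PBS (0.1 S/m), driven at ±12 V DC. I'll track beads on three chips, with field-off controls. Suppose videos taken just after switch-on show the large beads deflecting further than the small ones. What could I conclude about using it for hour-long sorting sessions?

The difficulty is whether silver paint survives DC in a chloride solution. The brief heating is harmless, but 12 V far exceeds what drives electrode reactions. The anodes will oxidize to poorly conducting silver chloride and erode, while the cathodes generate hydrogen bubbles and alkali. Each protruding tip holds at most roughly a microgram of silver, which even 10 μA could oxidize in a couple of minutes. The field and flow should therefore change early in a session, and field-off controls cannot correct that.

Your videos would show initial size-dependent deflection only, and hour-long sorting will probably fail. Switch to AC at around 100 kHz or above, then track current and separation for a full hour.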